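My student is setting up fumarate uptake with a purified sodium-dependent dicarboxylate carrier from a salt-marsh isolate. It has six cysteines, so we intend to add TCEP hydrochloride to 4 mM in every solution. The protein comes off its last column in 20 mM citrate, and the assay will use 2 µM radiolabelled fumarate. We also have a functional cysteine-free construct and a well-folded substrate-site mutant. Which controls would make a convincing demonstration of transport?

Your most important control is uptake without TCEP. As written, the assay may give almost no signal from perfectly good protein. TCEP carries three carboxylates, the same groups through which fumarate is recognised, and you would supply a 2,000-fold excess. Its size offers no protection, since the unused portion may protrude from the pocket.

Begin by auditing all solutions for molecules with two or more acidic groups. Besides TCEP, you have citrate, which may inhibit weakly and should be exchanged away. Six cysteines do not necessarily require a reductant. If one proves necessary, start with β-mercaptoethanol or cap TCEP at 0.5 mM.

Next, measure initial rates at 0, 0.1, 0.5, 2 and 4 mM TCEP, with protein-free vesicles at each level. Do likewise across the plausible range of citrate carryover. Adjust pH after adding the hydrochloride, and equalise sodium and potassium, counting the base used for neutralisation. Work where the rate equals the additive-free rate. The suggested cap comes from only one carrier, so this check is essential.

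To distinguish binding from reduction, try 4 mM β-mercaptoethanol and your cysteine-free construct. Redox chemistry is unlikely to be responsible if the thiol is harmless and TCEP still inhibits that construct. See whether more fumarate overcomes the block before describing it as competitive.

Finally, look for binding by thermal shift. Compare no ligand, fumarate and each suspect, using neutralised compounds at roughly 10 mM with 50 mM sodium. Avoid both sodium-poor and very salty buffers, which can suppress the response. With CPM dye, TCEP adds background, so run blanks lacking protein and raise protein to 8 µg per 50 µl if needed. A higher melting temperature that largely disappears in your site mutant implicates the substrate pocket. Do not read affinity from it, because shifts can require concentrations a hundredfold above Km.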